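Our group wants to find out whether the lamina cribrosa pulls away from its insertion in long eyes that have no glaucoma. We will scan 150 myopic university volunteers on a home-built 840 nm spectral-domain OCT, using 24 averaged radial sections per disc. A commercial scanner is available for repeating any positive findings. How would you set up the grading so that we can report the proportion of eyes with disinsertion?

Brightness in your sections comes from interference between the reference beam and light scattered back by tissue. With conventional detection, light that returns with an altered polarization can go unregistered. In glaucomatous eyes on 1 µm swept-source instruments, this sometimes produces a dark band next to the lamina that imitates disinsertion, despite averaging and across multiple views. Whether it also happens at 840 nm, on spectral-domain systems or without glaucoma is unsettled. You cannot assume you are exempt, so I would start with the procedure that works in glaucoma and check it on your first candidates.

1. Screen with your radial sections, logging each peripheral gap against the vessel pattern.
2. Arrange polarization-diversity OCT for those eyes, ideally at your own wavelength. Your commercial scanner cannot settle the matter if it is also polarization-dependent, since both machines could show a false band.
3. Equalize the reference powers in the two orthogonal channels, and take a 6 × 6 mm volume of 512 × 256 A-scans.
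4. Use the complex channel signals to calculate |E1 + E2|², the counterpart of a conventional image, and |E1|² + |E2|², the polarization-independent image.
5. Reslice along your original radial line and confirm that the gap appears in |E1 + E2|². This checks that the comparison carries over to your setup. A gap you cannot reproduce there remains untested.
6. Look at the identical site in |E1|² + |E2|², in sections and en face. Restored signal means artifact. Continued darkness with no vessel shadow means a probable structural defect.

Step 6 determines your numerator, so secure access to that instrument before recruiting. Calculate the proportion with disinsertion from persistent gaps alone. Give the number of untested eyes alongside it, identify your device, and describe each as "Suspected laminar disinsertion; birefringence artifact not excluded."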